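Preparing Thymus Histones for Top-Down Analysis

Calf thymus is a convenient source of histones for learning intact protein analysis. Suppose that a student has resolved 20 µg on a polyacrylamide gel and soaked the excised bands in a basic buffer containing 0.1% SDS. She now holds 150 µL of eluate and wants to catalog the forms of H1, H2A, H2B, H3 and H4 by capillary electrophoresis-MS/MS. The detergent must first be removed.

She should precipitate on ice with 50 µL of 100% (w/v) trichloroacetic acid, giving about 25%. This keeps H1 and yields a pellet that redissolves. Cold acetone serves only to wash the acidified pellet and must evaporate before basic buffer is added. Used directly on a basic eluate, acetone can make H1 undetectable and generate +98 Da satellites resembling proteoforms, even with chilling or brief exposure. Because supporting evidence is sparse, she should compare processed and unprocessed histone standards for H1 retention and new satellites.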